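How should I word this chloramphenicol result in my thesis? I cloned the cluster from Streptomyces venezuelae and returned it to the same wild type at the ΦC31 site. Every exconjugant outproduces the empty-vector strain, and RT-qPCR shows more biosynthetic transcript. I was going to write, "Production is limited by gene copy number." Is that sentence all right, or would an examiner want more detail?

It claims too much. Your second copy also occupies a different chromosomal setting, and either change could raise transcripts and titer.

Delete the native cluster, integrate one verified copy at the ΦC31 site, and ferment independent clones alongside your other strains. Reaching the two-copy titer means relocation is enough. Staying at the empty-vector titer supports dosage, and landing between suggests both. Reports are few and conflicting, so only this test will tell you about your strain. Until then, write that the gain could reflect copy number, location or both.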